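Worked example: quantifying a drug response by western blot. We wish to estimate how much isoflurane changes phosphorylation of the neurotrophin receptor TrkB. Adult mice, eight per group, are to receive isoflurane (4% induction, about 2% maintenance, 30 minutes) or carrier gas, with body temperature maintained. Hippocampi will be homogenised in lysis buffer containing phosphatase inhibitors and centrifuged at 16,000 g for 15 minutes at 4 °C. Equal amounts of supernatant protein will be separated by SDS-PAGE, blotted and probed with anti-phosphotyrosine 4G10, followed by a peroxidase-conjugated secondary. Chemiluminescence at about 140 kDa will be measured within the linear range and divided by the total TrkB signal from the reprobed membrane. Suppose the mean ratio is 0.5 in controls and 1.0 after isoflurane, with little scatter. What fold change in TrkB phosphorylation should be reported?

The arithmetic gives us 1.0 divided by 0.5, or twofold. Now let's imagine that this number turns out to be wrong for TrkB, even though loading was equal, exposure was linear and the replicates agreed. Where could the error have entered?

We work backwards through the ratio. The denominator comes from an antibody that recognises TrkB. The numerator comes from 4G10, which recognises phosphotyrosine on almost any protein. Between homogenisation and the gel, we never isolated TrkB, so the only thing connecting those two signals is their position on the membrane. Reprobing shows that TrkB is at 140 kDa, but it cannot show that TrkB carries the phosphate we measured.

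How likely is that to matter? Hippocampal lysate contains many tyrosine-phosphorylated proteins in or near this region, including TrkC, other receptor kinases, and adhesion and scaffold proteins such as p130Cas. Activated TrkB may well be a minority of the signal, and anaesthesia changes phosphorylation broadly. We would need TrkB to dominate the band, or everything else to change by the same factor, for the ratio to be right. We have no reason to assume either.

We can put illustrative numbers on it. If TrkB supplies 0.1 of the control value of 0.5 and accounts for the whole increase, it has risen sixfold. If its neighbours account for the increase, it hasn't changed at all. Both give exactly our blot, with equally little scatter.

So we cannot report a fold change in TrkB phosphorylation from these data. We can report a twofold increase in phosphotyrosine signal at about 140 kDa, normalised to TrkB. To obtain the number we wanted, we should immunoprecipitate TrkB under conditions stringent enough to remove its partners, blot with 4G10, and divide by the TrkB recovered. A validated phospho-Trk antibody would provide useful support, although these often recognise TrkC as well.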